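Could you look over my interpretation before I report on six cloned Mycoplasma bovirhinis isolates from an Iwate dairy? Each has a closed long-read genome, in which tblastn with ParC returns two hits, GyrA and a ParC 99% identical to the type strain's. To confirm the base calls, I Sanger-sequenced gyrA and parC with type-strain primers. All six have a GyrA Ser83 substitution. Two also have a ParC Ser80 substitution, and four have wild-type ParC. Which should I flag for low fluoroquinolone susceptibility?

Your closed genomes each contain just one ParC gene, and it is the ordinary type. That settles how far you can trust the wild-type reads.

Such reads mislead when an isolate also carries parC′, a homolog common in Japan whose protein is only about three-quarters identical to ParC. Type-strain primers then amplify ordinary parC and overlook any Ser80 change in the other gene. Your translated search would have shown parC′ as a third hit, and closed assemblies leave no gaps to hide it. Your two primer pairs are therefore enough.

Go ahead with the usual interpretation. Confirm that your positions follow E. coli numbering, then flag the two isolates with both GyrA Ser83 and ParC Ser80 substitutions as predicted to have low susceptibility. Report the other four as predicted to have higher susceptibility, since a GyrA change alone separates the groups poorly in this species.

Spot-check both groups against enrofloxacin minimum inhibitory concentrations as you normally would, expecting slight overlap. Avoid promising a treatment outcome, because clinical breakpoints are not established.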